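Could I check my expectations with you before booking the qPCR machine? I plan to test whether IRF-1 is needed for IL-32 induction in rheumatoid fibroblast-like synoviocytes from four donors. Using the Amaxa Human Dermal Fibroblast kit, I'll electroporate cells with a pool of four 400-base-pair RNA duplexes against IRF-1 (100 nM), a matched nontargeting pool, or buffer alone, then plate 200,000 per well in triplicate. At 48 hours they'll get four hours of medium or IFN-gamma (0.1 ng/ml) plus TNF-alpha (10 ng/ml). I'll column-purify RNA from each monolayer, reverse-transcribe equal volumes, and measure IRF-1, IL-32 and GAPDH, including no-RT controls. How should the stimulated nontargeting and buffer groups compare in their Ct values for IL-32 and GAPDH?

Because you reverse-transcribe equal volumes, each Ct reflects both expression per cell and how many cells remain attached. The two groups should match only if the nontargeting RNA is inert, and its length worries me. Ordinary siRNAs are about 21 base pairs. Duplexes of 400 activate PKR, OAS/RNase L, MDA5 and TLR3 regardless of sequence, causing translational arrest, RNA degradation and apoptosis. Synoviocytes respond strongly to double-stranded RNA, and 100 nM is roughly 26 µg/ml, a large dose to electroporate.

The same sensing can induce IL-32 and IRF-1, so you could see IL-32 expression without any cytokine response. Your medium-only wells would reveal this, but the no-RT controls would not.

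I expect the nontargeting wells to have fewer cells, less RNA and a clearly higher GAPDH Ct than buffer wells, possibly by several cycles. Their IL-32 Ct will probably be higher too, although induction in survivors could offset that and make GAPDH-normalised IL-32 look increased. The IRF-1 pool will suffer likewise, so this design won't isolate the role of IRF-1. Before booking, check the duplex length. If it really is 400, switch to conventional siRNAs and confirm that viability, RNA yield and both Cts match the buffer group.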